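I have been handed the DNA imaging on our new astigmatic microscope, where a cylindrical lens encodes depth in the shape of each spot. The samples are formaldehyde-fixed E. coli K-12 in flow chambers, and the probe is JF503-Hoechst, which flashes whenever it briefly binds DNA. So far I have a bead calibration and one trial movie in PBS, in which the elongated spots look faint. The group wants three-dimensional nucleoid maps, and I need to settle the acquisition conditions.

Astigmatism spreads each spot over more pixels, so photons are my priority, and the buffer is where I can gain them. PBS seems sufficient because binding supplies the blinking, and thiols push many dyes into dark states. Yet this probe is brighter in Tris with cysteamine (MEA), with similar binding times. In ordinary two-dimensional imaging, I would expect about a third off the localisation error. With error scaling as 1/√N for N photons, that is like doubling the signal. I will have to measure the axial benefit myself.

My procedure will be as follows.

1. I will permeabilise with 0.5% Triton X-100 for 45–60 minutes, then wash.
2. I will make fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl, setting pH 8.0 after adding the MEA. It needs no oxygen scavenger.
3. I will titrate the probe from 400 towards 800 pM, stopping before the enlarged spots overlap.
4. I will collect 10,000–15,000 frames under inclined (HILO) illumination at 1–5 kW/cm². Exposures of 20–30 ms suit binding events of about 20–50 ms.
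5. I will image the same cells in PBS and in this buffer at identical settings, washing at least three times between them. I will compare photons per frame and nearest-neighbour (NeNA) precision on unmerged data.
6. I will look for shortened events, which could signal induced blinking, and confirm a steady localisation rate. Only then will I merge consecutive localisations.

The evidence compares whole recipes in fixed E. coli, so crediting MEA itself would take a matched MEA-free control. I should not promise the gain for other dyes or live cells. If we later add PAmCherry, which reducing buffers can impair, I will use thiol-free 150 mM Tris at pH 8.0, where this probe still works.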